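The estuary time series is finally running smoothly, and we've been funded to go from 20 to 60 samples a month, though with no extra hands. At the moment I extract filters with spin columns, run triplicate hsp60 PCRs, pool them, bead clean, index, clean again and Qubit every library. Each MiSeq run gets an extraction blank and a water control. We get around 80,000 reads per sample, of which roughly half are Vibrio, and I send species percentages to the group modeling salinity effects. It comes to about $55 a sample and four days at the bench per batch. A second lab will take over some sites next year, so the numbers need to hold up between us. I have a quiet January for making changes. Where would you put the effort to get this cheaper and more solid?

I'd put January into a plate-based workflow and shared controls, in this order.

1. Add a Vibrio mock community to every batch, since blanks reveal contamination but not bias. Freeze enough whole-cell and DNA aliquots for both labs, plus replicate field filters. Tell the modelers that hsp60 reads probably overstate V. vulnificus and V. cholerae. To correct this, calculate each main species' efficiency (read share divided by cell share) from an even mix of counted cells, divide field shares by it and rescale to 100%. Validate on an uneven mix in each lab.

2. Replace triplicate PCRs with one 25 to 50 µL reaction. Pooling usually adds little unless template is scarce.

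3. Move to 96-well magnetic bead extraction, keeping your lysis step unchanged. Column plates also work if you have a suitable centrifuge.

4. Replace the second cleanup and individual Qubits with a normalization plate, then quantify only the pool. If yields are already even, simply pool equal volumes and clean once.

5. Sequence all 60 together. About 20,000 Vibrio reads each is ample for species at 1%. I'd keep your primers, since changing them to reduce off-target reads could break the series.

6. Spend some savings on total Vibrio qPCR, so the modelers can distinguish one species increasing from others declining.

Before switching, run about 20 paired samples through both workflows, spanning your salinity and biomass range. If differences exceed those between replicate filters, or consistently favor certain species, restore the old extraction first. Then have the second lab run matching filters blind, using the same polymerase, cycling, pipeline and database version.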